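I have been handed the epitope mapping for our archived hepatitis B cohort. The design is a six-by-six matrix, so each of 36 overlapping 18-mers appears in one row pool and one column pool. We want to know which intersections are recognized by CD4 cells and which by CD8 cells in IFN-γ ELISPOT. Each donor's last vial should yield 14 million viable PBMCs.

Twelve pools and two controls in duplicate come to 28 wells per subset. If I halve the vial and deplete each half, I get only 14 at 500,000 starting cells per well.

But I would be throwing away usable CD8 cells. They respond about as well on the beads as in CD4-depleted PBMCs, probably by presenting to each other. So I will rock the whole sample with anti-CD8 Dynabeads, five to ten per expected CD8 cell, for 20 minutes at 4°C. The bound cells, washed twice, become my CD8 matrix. The unbound cells, cleared again on the magnet, become my CD4 matrix. Each goes into 2.8 ml, at 100 µl per well for 24 hours.

I cannot swap in anti-CD4 beads, since captured CD4 cells may give only a third of the spots. I also need two peptide plates, giving 3.3 µg/ml per peptide for CD8 and 0.33 for CD4. Going low throughout could erase CD8 intersections, and going high could cut CD4 counts threefold.

Those CD4 penalties are poorly established, as is sensitivity to faint CD8 responses. Before thawing anything irreplaceable, I will titrate both fractions and compare against CD4 depletion in known responders.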